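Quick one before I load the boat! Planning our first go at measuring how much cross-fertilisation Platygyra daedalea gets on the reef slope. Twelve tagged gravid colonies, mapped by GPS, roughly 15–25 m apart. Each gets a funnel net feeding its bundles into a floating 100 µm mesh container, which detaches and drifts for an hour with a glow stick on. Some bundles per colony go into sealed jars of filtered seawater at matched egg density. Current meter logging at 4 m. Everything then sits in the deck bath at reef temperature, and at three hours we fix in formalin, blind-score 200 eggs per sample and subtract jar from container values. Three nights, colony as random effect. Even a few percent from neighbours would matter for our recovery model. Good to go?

Let me follow the eggs and sperm through each container. The eggs are roughly 300 to 400 µm across, so the mesh should retain them while admitting sperm. Three hours should allow visible cleavage. An hour of drifting may miss some late encounters, but probably covers the period when sperm are most concentrated.

The subtraction worries me more. Platygyra daedalea is a hermaphrodite whose bundles contain both eggs and sperm, and I cannot assume that selfing is zero. A sealed jar holds eggs with concentrated sperm from their own colony for three hours, whereas the mesh lets those sperm wash away soon after the bundles break. Matching egg density does not match that exposure. The jars could therefore show much more selfing than occurs in the containers. As an illustration, five percent selfing in a jar would erase a container result of one percent selfing plus four percent crossing. Oxygen depletion in the jars could push the error the other way. With colonies 15–25 m apart, the true signal may well be that small, and three nights would simply repeat the bias.

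Then there is the deck bath. If the mesh containers share water, leftover sperm from different colonies can reach eggs that are still fertilisable, while the sealed jars stay protected. Crosses made on the boat would then be credited to the reef, and even parentage testing could not tell them apart.

I would make two changes before sailing. First, replace the subtraction with a parentage check: score fertilisation as planned, but rear some embryos from each container, preserve the larvae in ethanol, and genotype them against tissue from the mother colony. Multiplying fertilisation by the share carrying non-maternal alleles estimates crossing, although poorer survival of selfed embryos could inflate it somewhat. Second, rinse each container at retrieval and keep it in its own watertight tub of sperm-free seawater. I am fairly confident that both risks matter at a few percent, though unsure of their size.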